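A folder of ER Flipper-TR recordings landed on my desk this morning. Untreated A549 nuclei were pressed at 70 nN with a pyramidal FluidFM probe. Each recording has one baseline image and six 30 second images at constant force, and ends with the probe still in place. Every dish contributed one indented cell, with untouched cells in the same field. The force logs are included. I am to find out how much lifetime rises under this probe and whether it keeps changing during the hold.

The pyramid makes me pause, because pulling one out of a deep indentation can raise envelope and ER lifetimes beyond their loaded values, apparently by stressing the cell again. That would matter for any frame acquired after retraction. These recordings end with the probe in place, and no cell was indented twice, so withdrawal cannot have affected them. A normal comparison with baseline answers the question.

First, I will align the images with the force logs and confirm that the force was steady through all six frames. I will note any puncture signatures, since 70 nN lies within the range where pyramids tend to break through.

Second, I will draw separate masks for the envelope, ER and contact site, adjusting them if the nucleus shifts.

Third, I will fit each decay by two-exponential reconvolution, holding the short component fixed within an image. The long component is my readout. I need to check that the small contact region has enough photons for a stable fit.

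Fourth, I will calculate lifetime at each time point minus baseline, for every cell and region. That is the loading response. Subtracting the corresponding change in untouched cells will account for drift.

Fifth, I will estimate each cell's slope across the six corrected hold values. A positive slope means the signal keeps building under constant force, a slope near zero suggests a plateau, and a negative one means it eases while still loaded. I will look at the traces too, in case a straight line hides an early bend.

Finally, I will summarise responses and slopes with confidence intervals, counting cells as the replicates. I will describe an increase as consistent with higher membrane tension, bearing in mind that the dye responds to lipid packing. The existing files are enough to do this, so I can start on the masks today.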